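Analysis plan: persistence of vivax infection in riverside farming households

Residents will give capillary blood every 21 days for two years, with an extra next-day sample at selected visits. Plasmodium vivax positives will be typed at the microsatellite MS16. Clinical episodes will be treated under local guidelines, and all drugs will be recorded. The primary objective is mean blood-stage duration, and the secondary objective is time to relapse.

We will estimate infection histories by MCMC, with Weibull durations and terms for acquisition, detection, relapse, liver clearance and drug effects. Paired samples will inform detectability.

The posterior alone will not be our answer. Relapses sharing an MS16 allele let the model fragment prolonged carriage, so we expect both outcomes to err downward.

Our principal check will simulate the 21-day design at one, two, three and five times the fitted duration, crossed with a range of shapes, detectabilities and relapse rates. Each dataset will be refitted under the primary priors. We will plot estimated against generating values and list all generating durations compatible with our result. Supporting analyses will examine positive run lengths, omit relapses and thin visits to every 42 days.

By default, duration will be reported as a probable lower bound on mean genotype-detectable carriage, with a statement that the truth could greatly exceed the upper credible limit. Relapse frequency will be flagged as likely inflated. Because this bias is not established for every model, we will lift these qualifications if the simulations recover long durations.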